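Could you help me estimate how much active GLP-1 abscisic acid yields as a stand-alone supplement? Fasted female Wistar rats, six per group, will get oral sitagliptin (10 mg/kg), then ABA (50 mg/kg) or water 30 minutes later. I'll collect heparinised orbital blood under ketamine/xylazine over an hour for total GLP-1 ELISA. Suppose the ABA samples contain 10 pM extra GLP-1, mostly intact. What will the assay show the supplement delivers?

The difficulty is that every rat receives sitagliptin, whereas someone taking ABA alone would not. Sitagliptin inhibits DPP-4, which normally clips active GLP-1 to the 9-36 form with a half-life of roughly one to two minutes. Much of that cleavage happens in the gut and liver, so only roughly 10 to 20% of the secreted hormone reaches the systemic circulation intact. Your extra GLP-1 would be mostly intact because the drug protected it.

Giving the water group sitagliptin too lets you attribute the difference to ABA, but it does not cancel that protection, since the extra hormone is itself being preserved. A total GLP-1 ELISA also counts intact and clipped forms together, so it cannot tell you the active share. Nor is there a dependable correction factor, because DPP-4 inhibition can alter secretion through feedback as well.

To get your estimate, add ABA and water groups without sitagliptin. Collect blood into chilled EDTA tubes containing a DPP-4 inhibitor, which preserves the hormone only after sampling, and use a sensitive assay specific for intact GLP-1 alongside the total assay.

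As planned, the ELISA will show about 10 pM extra total GLP-1, consistent with ABA stimulating secretion in sitagliptin-treated rats. It will not show what the supplement delivers alone. That active increase would probably be several times smaller, perhaps 1 to 3 pM as a rough guess, and needs measuring directly.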